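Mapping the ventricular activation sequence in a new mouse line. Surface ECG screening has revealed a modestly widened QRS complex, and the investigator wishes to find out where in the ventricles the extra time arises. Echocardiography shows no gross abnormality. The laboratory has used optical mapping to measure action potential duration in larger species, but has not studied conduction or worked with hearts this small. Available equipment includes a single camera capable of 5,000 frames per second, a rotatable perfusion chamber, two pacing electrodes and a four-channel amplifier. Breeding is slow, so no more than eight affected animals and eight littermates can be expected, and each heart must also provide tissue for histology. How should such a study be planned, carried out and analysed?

Compare sinus rhythm with ventricular pacing in every heart. Delay confined to sinus or atrially paced beats implicates the His-Purkinje system, whereas slow spread from a ventricular electrode implicates myocardium.

Practise on spare wild types first. Perfuse at 37 °C and 70 to 80 mmHg with di-4-ANEPPS and 5 to 10 µM blebbistatin. Record at 5,000 frames per second and about 100 µm per pixel, pacing atrium and ventricle in turn at 120 ms. Rotate through four views, aligned to a simultaneous ECG, then repeat the first to check stability.

Inspect upstrokes and time their steepest rise, since a slow second phase over the thin right ventricle, probably septal signal, can mimic delay, especially at half amplitude. Confirm any 1 to 2 ms lag there with unipolar electrograms.

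Working blind, compare breakthrough sites, regional activation times and longitudinal and transverse velocities, treating each heart as one replicate. Within an hour, mark orientation and fix for fibrosis and connexin 40 and 43 staining, preserving the septum, which surface mapping cannot resolve.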